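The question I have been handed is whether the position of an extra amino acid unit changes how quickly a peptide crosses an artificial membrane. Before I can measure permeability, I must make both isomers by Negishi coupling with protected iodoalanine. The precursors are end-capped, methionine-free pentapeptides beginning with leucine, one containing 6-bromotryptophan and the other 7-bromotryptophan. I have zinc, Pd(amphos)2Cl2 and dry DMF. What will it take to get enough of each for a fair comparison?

The comparison depends first on my solvent. The 7-bromo pentapeptides dissolve poorly in DMF and often give little product, so the routine choice could leave me with only one isomer. DMSO dissolves them and improves coupling. Dissolution is probably why, but the choice holds whatever the mechanism. For the 6-bromo peptide, a DMF-rich mixture with DMSO gives high product levels and little debromination.

My sequence of work is as follows.

1. I will stir 16 g of zinc in 100 mL of 2% HCl for about 4 minutes, then wash it quickly with water, ethanol, acetone and dry ether. It needs 1 hour under vacuum at 100 °C, storage under inert gas, and 30 minutes of redrying before use.
2. I will dissolve each peptide (1.0 equivalent), using anhydrous DMSO for the 7-bromo isomer and anhydrous 3:2 DMF/DMSO for the 6-bromo isomer, and degas with argon for 30 minutes.
3. Zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%) and the solid iodide will sit under argon for 10 minutes before I add solvent and then peptide. The standard iodide charge is 4.0 equivalents, but protected iodoalanine can leave contamination that LC-MS misses. Two equivalents and careful purification largely remove it at slightly lower conversion, a trade I will accept for assay samples.
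4. I will purge for 5 minutes, seal, and stir vigorously at 40 °C for 24–48 hours.
5. After cooling and centrifuging, I will measure product, bromide and debrominated peptide separately, since conversion includes debromination. Then I will purify by reversed-phase HPLC and check by NMR.

Even in DMSO, I expect somewhat under half of the 7-bromo material to become product, before purification losses. I will allot that precursor about three times the molar amount the assay needs and couple it in neat anhydrous DMSO, with its 6-bromo partner in 3:2 DMF/DMSO.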